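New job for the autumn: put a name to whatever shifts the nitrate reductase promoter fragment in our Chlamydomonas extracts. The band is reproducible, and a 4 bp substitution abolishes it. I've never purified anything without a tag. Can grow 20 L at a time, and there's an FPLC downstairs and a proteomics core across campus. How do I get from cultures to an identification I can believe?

Enrich the activity on heparin, capture it on the DNA site, and let quantitative mass spectrometry compare wild type with your 4 bp mutant. You don't need a pure protein, and the gel shift takes the place of a tag for tracking it.

- Start small. Trim the probe to about 30 bp, and test salt tolerance and freezing. Compare nitrate-induced and ammonium-grown cells, then harvest whichever gives more activity.
- Grow 20 L to mid or late log phase and scale up the extraction that already works, cold and with protease inhibitors. Isolating nuclei removes much of the chloroplast protein and is easiest in a wall-deficient strain. Otherwise, try an ammonium sulfate cut.
- Load clarified extract onto a 5 mL heparin column in 20 mM HEPES pH 7.9, 100 mM KCl, 10% glycerol and 1 mM DTT, splitting large batches between runs. Elute to 1 M KCl over 10 to 20 column volumes. Assay everything, including the flow-through, at matched salt.
- Dialyse the active pool to 100 mM KCl, add poly(dI-dC) at a level the shift tolerates, and divide it between magnetic beads carrying about 100 pmol wild-type or mutant duplex.
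- A single pass can bury the factor in background and leak it into the control, so try crossing the beads. After an hour in the cold, put the mutant-bead supernatant on fresh wild-type beads and the wild-type-bead supernatant on fresh mutant beads. Both are now precleared, and the control is depleted of factor. Bind again, wash well and elute with 0.5 to 1 M KCl.
- Confirm that only wild-type beads deplete and release the activity, then submit three independent pairs. Skip crossing if mutant beads or the extra incubation cost much activity. Agree on buffers with the core beforehand and give them a current Chlamydomonas protein database.

If the list is too long, add anion exchange. UV crosslinking to the probe gives an approximate size to help rank candidates, alongside enrichment and peptide counts. If activity vanishes on a column, recombine fractions, since you may have separated two subunits.

I'd believe the name when recombinant protein binds wild type but not mutant (test candidates together as well as singly), and the native band disappears in a knockout or supershifts with a tagged version. Check the CLiP mutant collection as soon as you have candidates, but remember that many laboratory strains carry nit1 and nit2 mutations, so confirm that the parent gives your shift.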